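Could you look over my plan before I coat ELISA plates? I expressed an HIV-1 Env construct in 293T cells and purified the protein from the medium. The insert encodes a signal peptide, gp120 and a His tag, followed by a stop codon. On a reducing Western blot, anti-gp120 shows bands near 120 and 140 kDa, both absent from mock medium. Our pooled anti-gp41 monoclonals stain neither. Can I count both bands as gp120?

Most people would call these gp120 glycoforms and add them together, and here that is right. The reading becomes unsafe when cells make full-length Env, because pooled anti-gp41 antibodies can miss uncleaved gp160 running near 140 kDa. That calls for a blot with an antibody to the membrane-proximal external region of gp41. Your insert, however, contains no gp41 sequence, so the cells cannot make gp160. Record both bands as gp120, probably with different glycosylation, measure the total protein concentration, and coat your plates as planned.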